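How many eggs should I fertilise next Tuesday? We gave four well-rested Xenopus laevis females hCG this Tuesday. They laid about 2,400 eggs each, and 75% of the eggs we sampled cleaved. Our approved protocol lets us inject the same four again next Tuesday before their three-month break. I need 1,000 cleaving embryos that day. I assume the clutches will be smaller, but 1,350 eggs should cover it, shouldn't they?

Best answer: Fertilise about 2,050. The clutches will probably be as large as before, because the ovary holds oocytes at every stage and one ovulation does not noticeably limit the next. What tends to fall after seven days is the share of eggs that cleave.

Plan on about two-thirds of your first proportion:

Eggs to inseminate = embryos wanted / (0.65 × first cleavage proportion).

For you, that is 1,000 / (0.65 × 0.75). Your 1,350 eggs would give only about 660 embryos, so prepare half as many dishes again. Spread them over all four females and keep the clutches apart, since any one can fail. Score cleavage early and fertilise more if you are short.

The drop in cleavage is less firmly established than the unchanged egg number, so 0.65 is a cautious figure. Over several cycles, divide your mean second-session cleavage by your mean first-session cleavage and use that instead. Fertilising eggs from rested females with the same sperm that day will help you tell a re-induction effect from a bad day.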